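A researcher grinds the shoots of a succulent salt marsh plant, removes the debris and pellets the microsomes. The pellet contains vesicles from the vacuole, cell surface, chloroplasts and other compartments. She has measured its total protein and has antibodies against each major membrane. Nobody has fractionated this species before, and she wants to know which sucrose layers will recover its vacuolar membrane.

Sedimentation speed is proportional to vesicle density minus medium density. A vesicle therefore stops between two layers when ρ(upper) < ρ(vesicle) < ρ(lower).

The customary 22% (w/w) step thus retains only vesicles lighter than 1.09 g/mL. Salicornia bigelovii shoot tonoplast, estimated at 1.11–1.13 g/mL (26–31%), would mostly pass through.

One species cannot predict another, so she must measure ρ(vesicle). She should spin a continuous 20–45% gradient (100,000 × g, 14 hours, 4°C), locate V-ATPase by immunoblotting, and read those fractions by refractometry. Layers just lighter and just denser than that peak satisfy the inequality and trap tonoplast between them.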